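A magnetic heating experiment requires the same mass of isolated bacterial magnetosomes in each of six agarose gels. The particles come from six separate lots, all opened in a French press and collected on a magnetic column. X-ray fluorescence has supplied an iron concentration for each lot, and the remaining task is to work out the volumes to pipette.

Dosing by iron alone shortchanges gels made from poorly lysed lots, because the column also captures intact bacteria.

Let u be the fraction left intact and f the magnetite share of cellular iron, roughly 0.25–0.45. Released particles contribute f(1 − u) to the signal. Intact bacteria contribute all their iron, giving ku at relative recovery k. Dividing the sum by the released part gives an inflation factor of 1 + ku/[f(1 − u)].

Obtain u from DNA-stained cell counts before and after pressing, and try k from 0 to 1. This only estimates the error, so inspect each lot by electron microscopy and re-press and repurify any containing cells before remeasuring.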